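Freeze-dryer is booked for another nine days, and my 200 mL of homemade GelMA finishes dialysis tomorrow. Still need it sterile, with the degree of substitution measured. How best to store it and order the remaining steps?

Filter it tomorrow, then freeze it until the dryer is free. Nine days frozen will do no harm, whereas refrigeration risks microbial growth.

1. Warm the dialyzed solution to 40°C and adjust to about pH 7.4. If it is viscous, dilute with warm ultrapure water.
2. Pass it warm through a 0.22 µm PES filter in the hood. Have spares ready, and prefilter at 0.45 µm if it is cloudy.
3. Set aside 2 to 5 mL for analysis. Divide the rest into sterile, preweighed 50 mL tubes, about 20 to 25 mL each.
4. Freeze them slanted for faster drying, and store tightly capped and dark at −80°C, or −20°C if necessary.
5. On the day, swap to sterile 0.2 µm vented caps in the hood and load while frozen solid. Allow three to five days or so, then store sealed with desiccant at −20°C.
6. Measure substitution by proton NMR, using about 10 mg of dried sample in D₂O, against your starting gelatin lot.

If you want the number sooner, run a TNBS assay on the reserved liquid against the same gelatin at matched concentration. Dialysis changes the concentration, so determine it by oven-drying a known volume to constant weight.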